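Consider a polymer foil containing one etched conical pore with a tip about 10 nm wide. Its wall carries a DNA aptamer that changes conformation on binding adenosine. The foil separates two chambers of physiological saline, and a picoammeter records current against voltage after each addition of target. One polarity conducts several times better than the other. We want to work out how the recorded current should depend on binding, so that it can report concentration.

Let binding change the layer's thickness from h0 to h. Its total charge is conserved, so ρ = ρ0·h0/h. Assume that crowding slows ions, giving D = D0·h/h0. With x = ln(h0/h), ln ρ changes by x and ln D by −x.

Denser charge strengthens rectification, while slower diffusion reduces current in either direction. For small changes, with positive sensitivities a, b, c and d:

Δln|I_high| ≈ (a − b)x

Δln|I_low| ≈ −(c + d)x

The larger current, although the natural choice, depends on a difference and barely responds when a is near b. The smaller current depends on a sum. It falls on contraction (x > 0) and rises on expansion (x < 0).

Therefore, find the weakly conducting polarity from a full sweep, since its sign depends on the wiring. Calibrate I/I_blank − 1 there, at about 0.5 V in magnitude, against standards.

Nothing here forces a to equal b, and the diffusivity rule is an assumption drawn from work on pipettes. Plot both branches against concentration to see how closely they follow this pattern in the foil.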